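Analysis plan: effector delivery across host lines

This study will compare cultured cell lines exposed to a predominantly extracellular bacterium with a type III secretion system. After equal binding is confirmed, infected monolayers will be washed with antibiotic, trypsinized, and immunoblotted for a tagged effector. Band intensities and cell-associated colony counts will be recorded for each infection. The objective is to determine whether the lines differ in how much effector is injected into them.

Internal and external bacteria will be counted separately alongside every blot. Matched slides will receive one bacterial label before permeabilization and another afterward, with internal organisms identified by the second label alone. This is necessary because equally binding lines can differ severalfold in uptake, internalized bacteria contribute trypsin-protected effector, and colony totals merge the populations.

Between-line ratios of each count per cell will be compared with the effector ratio. Signal that tracks internal counts will be reported as cell-associated effector accompanying internalization. Differences will be interpreted as injection only where uptake is similar or negligible.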